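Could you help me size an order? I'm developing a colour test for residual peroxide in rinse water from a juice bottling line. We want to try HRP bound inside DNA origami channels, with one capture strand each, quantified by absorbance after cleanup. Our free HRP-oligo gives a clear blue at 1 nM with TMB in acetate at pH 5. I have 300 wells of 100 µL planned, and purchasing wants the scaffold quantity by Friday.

Measure the channels' activity before committing, if you can. Equal molarity suggests 30 pmol, but open tubes at your pH can be fivefold weaker with oPD and poorer still with TMB, even with four capture strands. A single strand can cost roughly another threefold, so add several. Well-filled closed cages can actually beat free HRP nearly tenfold with ABTS at pH 7.5. Experience differs between labs, and the reason hasn't been tested.

Try independent loadings at 0.1, 0.3, 1, 5, 10, 20 and 40 nM in your TMB mixture. Compare them with 1 nM conjugate plus channels that cannot capture it, matching pH, salts and solvent. Load and purify a capture-free control to spot leftover enzyme.

Divide the channels' blank-corrected initial slope per nM by the conjugate's to get r. Use 1 / r nM, totalling 30 / r pmol, and check the blue at reading time.

If Friday comes first, allow 300–600 pmol as an unmeasured placeholder until you have r. Either way, add pilots and repeats, then divide by your cleanup recovery.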